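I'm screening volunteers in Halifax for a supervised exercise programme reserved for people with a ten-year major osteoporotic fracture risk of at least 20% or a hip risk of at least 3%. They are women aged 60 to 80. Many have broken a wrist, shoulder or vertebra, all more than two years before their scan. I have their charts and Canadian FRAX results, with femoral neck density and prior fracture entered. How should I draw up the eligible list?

Adjust the scores first, because FRAX's yes/no fracture input ignores site and number. Count clinically diagnosed low-trauma fractures, excluding skull, neck, hands, ankles and feet. For two or more, multiply major fracture probability by 1.3 and hip probability by 1.7. For a single clinical vertebral fracture, multiply only major fracture probability by 1.3. Leave everyone else unchanged, including women with a lone hip fracture. Then apply your cutoffs: after two fractures, 17% becomes 22.1% and qualifies. These factors have only internal validation, so keep both scores and check whose eligibility depends on them.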